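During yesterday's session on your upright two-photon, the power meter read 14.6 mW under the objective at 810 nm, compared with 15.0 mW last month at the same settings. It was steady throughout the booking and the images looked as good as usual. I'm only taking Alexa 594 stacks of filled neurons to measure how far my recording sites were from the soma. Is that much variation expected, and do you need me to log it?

Yes, that much variation is expected, and there's no need to report it as a fault. The drop from 15.0 to 14.6 mW is under 3%, which is comparable to the uncertainty of a typical power meter. Small differences in laser warm-up, room temperature or where the sensor sits under the objective can easily account for it. If you're filling in the session log anyway, just put down 14.6 mW at 810 nm, as routine readings help show any slow trend.

It won't affect your measurements. Two-photon fluorescence scales with the square of the power, so the images would be about 5% dimmer at most, and your distances depend on the pixel calibration and z-step rather than brightness. Keep yesterday's stacks and carry on with the same settings.

For comparable readings in future, let the laser warm up for about 30 minutes, set the meter to 810 nm, and centre the sensor at the same height each time. Use the same zoom and scan mode too, because beam blanking during scanning changes the average power.

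Do get in touch if the reading falls by more than about 10%, keeps dropping over successive sessions or fluctuates during a booking, or if you need noticeably more power to get the same image.

For the distances themselves, steps of about 1 µm are plenty. Trace along the dendrite in three dimensions, for example with SNT in Fiji, since a flattened projection underestimates the length of any branch that dives into the slice. Check that the voxel size has imported correctly, and start from the same landmark on the soma in every cell.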